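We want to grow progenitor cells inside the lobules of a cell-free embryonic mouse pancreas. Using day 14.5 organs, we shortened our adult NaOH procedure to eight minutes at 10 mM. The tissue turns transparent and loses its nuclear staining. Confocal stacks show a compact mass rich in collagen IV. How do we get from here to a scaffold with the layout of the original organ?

Most people would dilute the alkali further. To see why that falls short, consider how the image arose.

Collagen IV remains, so the material survived while its arrangement failed. Immature matrix probably relies on cells for support, and any successful extraction removes that support. The matrix must therefore be strengthened while the cells are still present.

Those cells must also remain removable, which rules out aldehydes. The carbodiimide EDC bonds carboxyl groups to amines and is thought not to cross intact membranes. It follows that EDC belongs before anything that breaks membranes.

Agitate newly dissected organs in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Then give 30 minutes of acetone with one change, 10 mM NaOH until clear, and 30 minutes with about 500 U of DNase I at 37°C, rinsing in ultrapure water after each step. Finish with three days in antibiotic PBS and 4 hours in medium.

Support for this comes from qualitative imaging, so check the lobules against native organs and confirm that E-cadherin is gone. Expect cells seeded on top to stay mostly outside. Progenitor differentiation remains untested.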